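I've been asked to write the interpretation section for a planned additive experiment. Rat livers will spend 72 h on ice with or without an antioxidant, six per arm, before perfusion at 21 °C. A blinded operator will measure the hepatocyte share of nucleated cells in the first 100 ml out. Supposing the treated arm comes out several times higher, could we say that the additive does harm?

That inference needs the signal to keep rising with damage. Ours depends on cells arriving both unbroken and promptly, and badly damaged tissue may fail on either count. Once a response turns downward at the severe end, protection can push the reading up.

Our controls sit at that end. Untreated rat livers give an initial hepatocyte share about eight times smaller at 72 h than at 24 h, perhaps because cells burst in storage, perhaps because they stay attached at first. An additive that made three days resemble one might therefore raise it. I can't know that ours would, but we could end up discarding something protective.

I'll write that this result couldn't establish harm, because first effluent can reverse the order of injury. The worst livers shed intact hepatocytes later, so we should compare everything accumulated during recirculation. I'll ask for the first 100 ml to be diverted, about 400 ml to be recirculated for three hours at common pressure limits, and the mixed fluid to be sampled before flushing. As the additive is new, we'll also check that this share rises with aspartate aminotransferase and falls with bile output.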